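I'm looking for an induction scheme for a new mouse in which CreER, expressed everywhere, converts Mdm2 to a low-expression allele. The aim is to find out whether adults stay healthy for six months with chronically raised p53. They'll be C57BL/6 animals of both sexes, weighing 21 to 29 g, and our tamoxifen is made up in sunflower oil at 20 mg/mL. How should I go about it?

Best answer: You want to know how a vulnerable animal does when left alone, but you have to interfere with it to make it vulnerable. That overlap can turn an innocuous treatment into a damaging one. Treating normal animals identically won't uncover the problem, because they lack the vulnerability.

With less MDM2, the gut may be poised to overreact just when a standard protocol would bathe it in oil and tamoxifen. An acute collapse could then persuade you that adults can't live at that MDM2 level.

Your allele's behaviour is unknown, but its E3-dead relative can look lethal after intraperitoneal dosing, probably because abdominal stress sets off the accumulated p53. Moving the same doses beneath the skin leaves the gut essentially normal without sacrificing recombination.

I'd therefore get subcutaneous injection approved and pilot that first, in a few mutants and Cre-positive wild types. Use 150 µL of your stock once, then 100 µL daily for three days, at a fresh dorsal site each time. Track weight daily, and check gut histology, switching and p53 on days 5 and 10. Scale up if the mice are both well and well induced.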